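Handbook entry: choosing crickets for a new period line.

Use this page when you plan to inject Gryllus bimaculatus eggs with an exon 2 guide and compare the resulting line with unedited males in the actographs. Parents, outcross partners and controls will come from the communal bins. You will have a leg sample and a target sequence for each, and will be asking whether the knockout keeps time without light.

1. Verify two intact copies in all three groups. One nominally wild-type colony carries a period null deletion, and ours might too.
2. Investigate blank lanes when controls work, because deletion homozygotes look like failed PCRs.
3. Count copies unless an uninjected animal has two target alleles or both parents are verified across the gene. Carriers should sequence as normal.
4. Use replicate exon 2 qPCR against a single-copy autosomal reference, calibrated to a two-copy animal. Validate it here, since its accuracy is not established.
5. Set aside ratios near 0.5 or zero once exon 3 confirms them, and breed animals near 1.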